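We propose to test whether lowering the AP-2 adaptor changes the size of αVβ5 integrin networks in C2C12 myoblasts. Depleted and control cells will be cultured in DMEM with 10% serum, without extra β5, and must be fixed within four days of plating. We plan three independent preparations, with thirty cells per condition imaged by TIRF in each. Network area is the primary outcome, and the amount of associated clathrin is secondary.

Network size will be defined independently of clathrin. Clathrin normally covers only about 20% of these structures, and AP-2 depletion could change that share, so clathrin outlines would confuse loss of coat with loss of network.

The substrate will be fibrillar collagen I, on which networks form by three days without β5 overexpression. On the standard vitronectin coating, day four typically offers small plaques, with networks by around day ten and possibly much earlier. These schedules were not obtained on equal terms, but collagen best suits our deadline.

For coating, we will work on ice with chilled coverslips and reagents, adding 100 µL each of 10× DMEM and 10× reconstitution buffer to 800 µL of rat-tail collagen I. Following common practice, we will first try 3–4 mg/mL stock, with final concentrations of 26 mM sodium bicarbonate and 20 mM HEPES. Once the pH is about 7.4, the mixture will be centrifuged at 4 °C for 3 minutes at 9,000 g and spread as thinly as possible, given the 100–200 nm TIRF depth. Coverslips will rest for 5 minutes on ice, gel for 30 minutes at 37 °C in 5% CO₂, and stay wet.

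Cells will be plated at one density and fixed 72 hours later. Negative controls will be β5 knockdown, which should leave stonin1 diffuse, and Matrigel. Suppression by Matrigel is established at 24 hours and will be verified at 72.

After staining, a blinded analyst will trace interconnected regions containing αV and stonin1 but no vinculin, separating them from plaques and retraction fibers by morphology. Only then will the clathrin image be opened. Coverage will equal clathrin-positive area within the tracing divided by traced area.

Both outcomes will be averaged per preparation. We will conclude that AP-2 depletion alters network size only if traced area changes, and will report a shift in coverage alone as altered clathrin association.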